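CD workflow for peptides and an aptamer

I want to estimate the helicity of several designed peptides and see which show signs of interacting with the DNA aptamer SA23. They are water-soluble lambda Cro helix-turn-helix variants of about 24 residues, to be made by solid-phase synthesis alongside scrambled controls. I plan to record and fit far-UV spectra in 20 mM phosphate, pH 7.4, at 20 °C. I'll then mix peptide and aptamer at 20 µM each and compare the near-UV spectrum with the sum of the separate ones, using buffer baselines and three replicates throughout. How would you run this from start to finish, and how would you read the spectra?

I'll follow the peptide from the resin onward. Purification and mass spectrometry remove or reveal truncated products, but the dried powder still contains water and trifluoroacetate. Weighing could overstate concentration by roughly 20–30%, understating helicity accordingly, so I'd use aromatic absorbance or amino acid analysis.

Once dissolved, could it aggregate? A substantial fraction would have to associate to alter the spectra, which seems unlikely for short, water-soluble peptides at 20 µM. Neutralisation by DNA makes mixtures more susceptible, but appreciable precipitation would show as lost absorbance or scattering above 320 nm, both visible during the measurement.

I'd record peptides at 20–50 µM in a 1 mm cell from 190 to 260 nm, subtract buffer, convert to mean residue ellipticity and fit. Minima at 208 and 222 nm indicate helix, while one near 200 nm indicates disorder. As a rough cross-check, full helicity at this length gives about −35,000 deg cm²/dmol at 222 nm.

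Next I'd anneal the aptamer consistently, equilibrate the mixtures, and scan 240–320 nm, choosing a path, probably 0.5–1 mm, that keeps absorbance near or below one. Components and mixtures need identical final concentrations and path lengths, and I'd sum their baseline-corrected signals in millidegrees.

I'd go ahead with this plan. DNA dominates the near-UV signal, so a reproducible departure from the sum indicates interaction, probably altering base stacking. A larger change than with the scrambled control suggests sequence dependence, while similar changes suggest general electrostatic association. Amplitude doesn't rank affinity, and an unchanged spectrum doesn't exclude binding.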